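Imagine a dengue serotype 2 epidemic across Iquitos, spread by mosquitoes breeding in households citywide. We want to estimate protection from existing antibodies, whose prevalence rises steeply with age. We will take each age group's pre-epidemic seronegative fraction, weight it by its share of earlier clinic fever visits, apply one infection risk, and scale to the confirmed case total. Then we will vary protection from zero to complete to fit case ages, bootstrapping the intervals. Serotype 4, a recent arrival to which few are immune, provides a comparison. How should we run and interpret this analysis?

Let's write expected cases in each age group as proportional to w × (1 − p × s), where w is its share of fever visits, s is seroprevalence and p is protection. Complete protection gives our seronegative-only prediction. Because we scale to the case total, the common infection risk cancels, and the steep age gradient identifies p.

Could unequal exposure fool us? Adults would need substantially more bites to mimic failed protection, which is unlikely with household transmission citywide. Could age change the chance of falling ill and attending? Fever visits already capture population size and much of care seeking, so we shouldn't multiply by census numbers again. Serotype 4 tests what remains: with few immune, its case ages should roughly follow w.

So we can proceed as planned. We fit p by multinomial likelihood, bootstrap the sera, visits and cases, and check the serotype 4 prediction, using any mismatch in a sensitivity analysis. If serotype 2 cases concentrate in the young, we infer strong protection. If they resemble serotype 4 despite high adult seroprevalence, protection is weak. We report this as protection against medically attended disease associated with the measured antibodies, which doesn't establish which infection raised them or whether they prevent silent infection.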